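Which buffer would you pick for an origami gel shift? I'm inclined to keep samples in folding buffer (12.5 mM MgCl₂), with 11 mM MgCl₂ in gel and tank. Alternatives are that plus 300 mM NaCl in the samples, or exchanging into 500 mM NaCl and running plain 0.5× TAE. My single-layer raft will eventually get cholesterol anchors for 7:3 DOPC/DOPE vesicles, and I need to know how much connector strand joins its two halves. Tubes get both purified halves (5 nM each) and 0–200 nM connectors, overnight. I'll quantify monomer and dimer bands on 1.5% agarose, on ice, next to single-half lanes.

The gel reports how much origami migrates as monomer and how much as dimer after a cold run. You want that to reflect how much the connectors joined in the tube, so the dimers must depend on connectors and must survive electrophoresis.

Will they survive? Going from 12.5 to 11 mM magnesium is a very small change, and the ice limits heating. Free connectors separate from the origami during the run, but stably hybridised joins should persist. Exchanging into 500 mM NaCl and running plain TAE is less faithful, because the structures would enter low salt without magnesium, where the join or the raft could loosen. The exchange also costs material.

Could dimers form without connectors? Magnesium can favour stacking between blunt helix ends, but your zero-connector tube measures that background, and the single-half lanes reveal self-association and locate the monomers. Purification should have removed most of the staples that might compete.

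Could more connector give less joining? At 200 nM against 5 nM of each half, separate copies might occupy both sides and prevent bridging. Your titration would show that as a falling dimer fraction, which is part of the answer you are after. A dimer binds about twice as much stain as a half, so its share of the combined intensity already approximates the fraction of material joined.

Does the eventual membrane work argue for adding 300 mM NaCl now? Divalent ions can promote DNA adsorption to zwitterionic lipids, which sodium can counter, and cholesterol can make origami aggregate. Those effects may influence your buffer for the vesicle experiments. These tubes contain neither lipid nor cholesterol, however, so neither effect can distort this measurement. Extra sodium would only add a salt mismatch between sample and gel.

I would keep the samples in folding buffer, with 11 mM MgCl₂ in gel and tank, run the series as you describe, and take the lowest connector concentration that gives the maximal dimer fraction.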